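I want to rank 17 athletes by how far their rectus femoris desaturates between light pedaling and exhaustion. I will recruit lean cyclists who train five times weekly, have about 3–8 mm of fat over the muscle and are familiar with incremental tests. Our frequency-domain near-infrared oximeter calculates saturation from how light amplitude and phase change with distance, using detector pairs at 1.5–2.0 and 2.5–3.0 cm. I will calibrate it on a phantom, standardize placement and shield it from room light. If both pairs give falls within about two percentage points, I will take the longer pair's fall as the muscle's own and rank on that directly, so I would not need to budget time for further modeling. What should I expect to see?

Light reaching these detectors samples most heavily at depths below roughly half the source separation, and often much shallower. With 3–8 mm of fat plus skin, both pairs will see muscle, but both will also see a good deal of overlying tissue. Phantom calibration and shielding deal with instrument response and stray light, so those do not worry me. Myoglobin contributes alongside hemoglobin, but it belongs to the muscle's desaturation and does not undermine the aim.

Using slopes across distance suppresses a thin superficial layer, though that protection weakens as the layer approaches the thicker end of your range. Nor is the layer constant during the test. As a cyclist heats up, skin vessels fill with oxygenated blood, while the muscle beneath extracts more oxygen and changes its own blood volume. A calculation assuming uniform tissue blends these opposing changes, which should generally shrink the apparent fall.

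Would agreement between pairs rule that out? Their midpoints are only a centimeter apart and their sampling volumes overlap heavily. Each also derives absorption and scattering from amplitude and phase slopes distorted by the same layering. They can therefore share a large error while differing very little.

A common error would leave the ranking intact, but this one depends on each athlete's fat. For illustration, a true 30-point fall seen at half strength reads 15, whereas a 24-point fall seen at 80% reads about 19. The order reverses, and among 17 similarly trained people, many neighbors will be much closer than that.

Expect saturation to fall in both pairs, quite possibly by similar amounts, with a high risk that both understate the muscle's fall and a real risk of misranking. I would budget for the modeling regardless of agreement. Measure skin and fat thickness under the probe by ultrasound, then fit the raw amplitude and phase at all distances with a two-layer model that lets both layers change. Rank on the deep layer's fall, treating differences within its uncertainty as ties.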